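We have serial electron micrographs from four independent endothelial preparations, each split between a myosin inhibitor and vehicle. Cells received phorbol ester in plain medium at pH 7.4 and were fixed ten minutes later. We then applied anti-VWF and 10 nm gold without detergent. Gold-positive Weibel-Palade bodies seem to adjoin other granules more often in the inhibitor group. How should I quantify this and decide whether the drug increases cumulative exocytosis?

Your antibody first met the cells after fixation, when secretion had already stopped. Antibody present during stimulation can trap VWF and, combined with a treatment that slows release, greatly inflate cumulative fusion even though the vehicle control looks normal. That cannot have happened here. Your medium was also neutral, so acidity was not preventing VWF from unfurling. Go ahead with the ordinary comparison.

Code the image stacks so that the scorer is blind to treatment. Follow each gold-positive granule through its sections and record whether its membrane clearly touches another granule. For each preparation and condition, divide the number with contacts by the total number of gold-positive granules. Calculate inhibitor minus vehicle within each preparation, and report the mean of the four differences with a confidence interval. The preparations are your replicates.

A consistent increase can be attributed to the drug under these conditions. Describe membrane contact as a proxy for fusion, and leave the mechanism open, since the drug could itself impair cargo release or membrane retrieval.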